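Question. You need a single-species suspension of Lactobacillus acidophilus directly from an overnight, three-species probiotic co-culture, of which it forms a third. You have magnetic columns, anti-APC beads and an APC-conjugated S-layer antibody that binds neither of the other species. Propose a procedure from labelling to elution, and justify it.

Model answer. Off-target antibody binding, the usual fear, is excluded by the stated specificity.

However, the method accepts everything that travels with the label, and material on an object's surface travels with it. Thus selenite bound outside algal cells withstands saline washing and is mistaken for their contents. Here the surface material would be the other two species, which may adhere to the target, probably through proteins, leaving a supposedly pure eluate mixed.

They should therefore be detached before separation. Label for 15 minutes at room temperature, wash, and bind beads for 15 minutes at 4 °C. Wash again, removing any serum, and incubate in 0.25% trypsin-EDTA for 15 minutes at 37 °C. This can release adherent bacteria while preserving fluorescence and magnetic retention. Load the column, wash three times, and elute away from the magnet. Since antigens may differ in sensitivity, compare recovery with an undigested control, and confirm purity by plating and sequencing.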